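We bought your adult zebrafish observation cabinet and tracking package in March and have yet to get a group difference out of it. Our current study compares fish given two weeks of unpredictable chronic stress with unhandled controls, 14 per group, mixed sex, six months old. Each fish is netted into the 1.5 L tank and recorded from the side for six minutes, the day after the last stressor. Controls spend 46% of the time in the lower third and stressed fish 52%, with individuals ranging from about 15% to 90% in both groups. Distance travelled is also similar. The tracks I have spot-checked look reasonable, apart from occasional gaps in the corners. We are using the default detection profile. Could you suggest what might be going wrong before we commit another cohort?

My best bet is that your controls are also stressed by the test day, which narrows the difference, and that a six-minute average hides what remains. With that spread, 14 per group would also only reliably detect a difference of roughly 20 to 25 percentage points.

I would work through these, starting with your existing videos:

1. Replot bottom time in one-minute bins, with latency to the top third, top entries and freezing. Controls should dive and then gradually explore, so the difference may appear late. If they stay down, suspect handling. If they never dive, suspect the tank or a late recording start.

2. Plot results by test order and sex. Repeated netting from one tank stresses the remaining fish. Next time, allow an hour in the test room, use several small holding tanks, transfer gently, alternate groups and give each fish fresh, temperature-matched system water.

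3. Check the corner gaps, since losing motionless fish undercounts bottom time. Compare missing frames between groups and hand-score the worst videos blind. If scores disagree, retrack with an empty-tank background and adjusted detection thresholds. Confirm that the zones divide the water depth rather than the tank height.

4. Consider whether the stress protocol worked, as its effects vary with strain and severity. Two varied stressors daily at irregular times is typical, with controls housed away from the disturbance.

Before another cohort, test about 12 spare fish given three to five minutes of alarm substance exposure in a separate beaker against 12 water-exposed controls, if your approval covers it. Clearly increased bottom time or freezing would show that the setup works and point to the chronic protocol or sample size. Otherwise, sort out handling and lighting first.

For the repeat, choose one primary measure and use at least three housing tanks per group. If your standard deviation is around 20 points, detecting a 15-point difference takes about 30 fish per group.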